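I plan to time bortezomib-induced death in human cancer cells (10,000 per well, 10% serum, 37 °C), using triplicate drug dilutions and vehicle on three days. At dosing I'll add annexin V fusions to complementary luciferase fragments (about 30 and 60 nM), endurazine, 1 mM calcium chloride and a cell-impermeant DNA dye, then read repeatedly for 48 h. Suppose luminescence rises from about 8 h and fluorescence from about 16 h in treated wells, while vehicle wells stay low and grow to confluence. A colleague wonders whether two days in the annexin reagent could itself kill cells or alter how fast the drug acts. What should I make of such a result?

I picture a healthy cell sitting in this mixture. It keeps phosphatidylserine on its inner leaflet, so the annexin has little to bind, and the dye stays outside. An extra 1 mM calcium is a modest change, and endurazine releases substrate gradually. The vehicle cells experience all this for 48 hours and still reach confluence with low signals, which rules out substantial killing by the reagent.

Could a drug-stressed cell respond differently? Bortezomib enters and inhibits the proteasome within the first hour or so, and stress then builds for hours before caspases trigger phosphatidylserine exposure. Only then does much annexin bind, after the cell has largely committed to dying. A dense annexin coat might slightly affect later membrane breakdown, but shifting the timing by hours seems unlikely at tens of nanomolar.

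I'd read your result as bortezomib-induced apoptosis, with phosphatidylserine exposure becoming detectable at about 8 hours and secondary necrosis at about 16 hours. Those are population onsets, so the gap needn't be eight hours in every cell. If your colleague wants direct evidence, add the reagent to parallel treated wells only at 16 or 24 hours and compare the dye signals, which I'd expect to agree.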